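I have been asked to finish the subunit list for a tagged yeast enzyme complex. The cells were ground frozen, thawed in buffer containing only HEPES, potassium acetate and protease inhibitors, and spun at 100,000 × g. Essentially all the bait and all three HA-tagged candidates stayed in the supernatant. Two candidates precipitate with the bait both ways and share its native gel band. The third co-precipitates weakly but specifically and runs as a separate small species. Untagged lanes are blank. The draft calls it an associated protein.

There is no detergent in that buffer, and everything of interest is soluble. That determines how much more work I need to do.

With a solubilized membrane complex, I would distrust the third candidate's absence from the main band. Detergent can pull away one subunit while the others hold together, so I would reduce it before retagging or demoting anything. I would let native co-migration lead and would not count a failed reverse pull-down against membership. Reports on those effects are mixed, so I would check them on the complex concerned.

Here nothing was exposed to detergent, and I have nothing to titrate. The blank untagged lanes also show that the large band is not anti-HA background.

I can read the results in the ordinary way. I will confirm that the repeats agree, check the inputs and bead controls, and list the first two candidates as subunits. The third binds specifically but does not travel with the stable complex under these conditions. “Associated protein” describes that accurately, so I will keep the draft's wording.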